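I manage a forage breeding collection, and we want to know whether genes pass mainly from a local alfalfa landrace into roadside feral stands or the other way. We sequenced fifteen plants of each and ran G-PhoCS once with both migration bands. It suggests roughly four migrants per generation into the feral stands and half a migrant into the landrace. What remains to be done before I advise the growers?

Rerun with new seeds until you have at least three chains, and compare their Nm values separately (scaled migration rate × recipient θ ÷ 4). Beyond about one migrant in either direction, both estimates can shift or trade places between runs, probably because such thoroughly mixed populations preserve little directional signal.

Next, simulate data resembling yours with known one-way and equal exchange, and fit those repeatedly. Claim a direction only if the real chains agree and the simulations recover the truth. Otherwise, tell growers that exchange is high and its direction is unknown.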